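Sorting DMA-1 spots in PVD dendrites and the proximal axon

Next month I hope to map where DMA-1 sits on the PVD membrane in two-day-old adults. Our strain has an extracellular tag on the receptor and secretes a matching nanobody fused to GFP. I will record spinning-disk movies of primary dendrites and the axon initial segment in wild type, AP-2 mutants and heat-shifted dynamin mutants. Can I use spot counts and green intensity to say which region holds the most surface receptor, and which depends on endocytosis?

Best answer: A nanobody that binds at the surface can remain bound and fluorescent after its receptor enters the cell. Your movies will therefore show receptor with a history of exposure, including any that has since left the membrane.

This probably explains why AP-2 mutants have less green overall and fewer initial-segment puncta. The decrease is established, but its cause is less certain. Reduced expression, surface delivery or nanobody supply could produce it, and some spots may be clusters on the membrane.

Begin with DMA-1 tagged at its own locus, because overexpressed receptor spills into the axon and would spoil your map. Include a cytoplasmic red fluorophore, so that biosynthetic carriers appear red and receptor that has surfaced appears red and green.

Spend most of your effort on identifying the green pool. Using a third color for RAB-7, acquire matched images of wild type, AP-2 mutants and worms missing the extracellular tag. Integrate spots and diffuse signal separately. Where much green is endosomal, intensity is no guide to surface amount, and lack of RAB-7 doesn't place a spot on the surface. Check red intensity, cell-body retention and nanobody secretion as well. A shortfall in production or delivery prevents you from blaming uptake. Without one, preferential loss of endosomal green supports an uptake defect.

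Then give dynamin mutants and wild type 4 hours at 32°C. Expect directly tagged puncta to leave the mutants' initial segment. Dendritic vesicles, though mostly surface-derived, aren't obviously depleted by 5 hours at 30°C. Both points rest on mainly qualitative evidence, and why they differ is unsettled, so keep regional counts apart. Spots that disappear are likely endocytic, but those that persist could be as well. For those, confirm the block and consult the two colors, endosome markers and AP-2 mutants, remembering that even these mutants retain moving dendritic vesicles of uncertain origin.

Build the surface map itself from extracellular pHluorin, using the signal lost during a brief impermeant acid pulse in a preparation with bath access.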